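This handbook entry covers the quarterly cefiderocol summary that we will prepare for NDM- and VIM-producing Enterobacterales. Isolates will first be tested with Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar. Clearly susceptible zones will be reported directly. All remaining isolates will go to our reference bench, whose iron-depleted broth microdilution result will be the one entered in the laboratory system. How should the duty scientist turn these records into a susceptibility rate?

Use the final recorded categories as they stand. With these organisms and materials, susceptibility is understated relative to commercial microdilution when a laboratory reports resistance from the zone alone, including zones below the area of technical uncertainty. Here, every resistant entry comes from a reference MIC, so the ordinary workflow and calculation apply.

1. Read the disc against the current EUCAST table, and release clearly susceptible results. These zones agree with microdilution and need no second test.

2. Pass the other isolates to the reference bench as usual, leaving cefiderocol pending. The disc only decides which isolates go there, so a small zone never becomes a reported category.

3. At that bench, prepare the dilutions in iron-depleted, cation-adjusted Mueller-Hinton broth and include E. coli ATCC 25922. This is the reference medium for the drug, and the control shows whether the run is in range.

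4. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The breakpoints assume standard test conditions.

5. Take the MIC as the first well showing a button under 1 mm or only faint haze. A shared endpoint keeps readers consistent when slight growth trails across wells.

6. Enter susceptible for ≤2 mg/L and resistant for higher values, subject to the current EUCAST table. The MIC stands even when the zone suggested otherwise, since it is the reference result.

7. At the end of the quarter, add the disc-susceptible and MIC-susceptible isolates, divide by all isolates tested, and multiply by 100. Including both routes makes the rate describe the whole collection.

8. State that the method was disc screening followed by reference microdilution, so that readers can compare the figure with others. Issue the rate as final, with no adjustment or further testing.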